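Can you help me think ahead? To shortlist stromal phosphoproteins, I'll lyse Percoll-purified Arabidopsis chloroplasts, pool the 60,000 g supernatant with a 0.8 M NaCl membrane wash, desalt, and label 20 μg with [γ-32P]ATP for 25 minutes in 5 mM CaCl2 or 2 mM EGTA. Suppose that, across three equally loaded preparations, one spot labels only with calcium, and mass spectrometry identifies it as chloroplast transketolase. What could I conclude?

You could conclude that chloroplast transketolase is a good candidate for calcium-dependent phosphorylation in your extract, and it would belong on your shortlist.

Transfer of label from the gamma position of ATP to a spot that survives denaturing electrophoresis is good evidence of covalent phosphorylation. Seeing the same difference in three equally loaded preparations makes a loading accident unlikely, and desalting removes most of the endogenous nucleotides and metabolites that could complicate the comparison. Transketolase is also an established stromal enzyme, so its presence makes sense even though you pooled the supernatant with a salt wash.

The main question is whether the radioactivity belongs to transketolase itself. It is abundant, so it could dominate the mass spectrum while a scarce protein at the same position carries the label. That would require close comigration, which is much less likely in a resolved two-dimensional spot than in a one-dimensional band. If the autoradiograph aligns with the excised spot, the assignment is strong enough for a shortlist.

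The result describes what the extract can do at 5 mM calcium, far above free stromal concentrations, and leaves open which kinase is responsible and whether calcium acts on the kinase, the substrate or an opposing phosphatase. The natural follow-up is to map the phosphorylated residue, then offer the extract recombinant transketolase and a mutant lacking that site across a buffered range of free calcium.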